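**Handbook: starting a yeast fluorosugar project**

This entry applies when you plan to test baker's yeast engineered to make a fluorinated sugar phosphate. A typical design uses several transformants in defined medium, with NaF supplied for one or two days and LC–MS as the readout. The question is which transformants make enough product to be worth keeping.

1. Save the medium. Fluoride-fed engineered *Pseudomonas putida* has most of its 5′-FDRP there, probably partly through leakage from damaged cells. Yeast pellets could likewise miss the product.
2. Sample one transformant before fluoride and at 2, 24 and 48 hours, even if it thrives, since normal growth can hide membrane damage.
3. Measure supernatant, wash and pellet, correcting for spike recovery so that losses do not distort the comparison.
4. Divide each amount by their sum to locate the product. Screen the remaining transformants using every fraction with an appreciable share.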